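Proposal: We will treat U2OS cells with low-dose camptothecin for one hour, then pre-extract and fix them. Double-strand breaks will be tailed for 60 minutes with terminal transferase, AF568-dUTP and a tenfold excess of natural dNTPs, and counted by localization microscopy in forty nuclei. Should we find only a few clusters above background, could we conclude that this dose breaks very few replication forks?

Review: The argument rests on an absence of signal, yet the reporter must contend with something invisible for the same sites. Wherever candidates vie for a limited number of places, the weaker one is under-represented, however much there was to detect. Proteomics has this trouble when a search database includes doubtful sequences: they outscore real peptides for their own spectra, and discarding the false matches afterwards doesn't bring the real ones back.

In this proposal the places are positions in each growing tail, and the favoured candidates are the natural dNTPs. The transferase appears to add them much faster than the bulky dye nucleotide, which probably leaves some tails with no fluorophore. No image analysis can recover those ends, so a damaging dose could be declared mild.

One-hour, dNTP-rich conditions suit apoptosis but undercount individual breaks. Please use 50 µM AF568-dUTP against 10 µM total dNTPs, and incubate for about 12 hours at 37 °C in a dark, humidified chamber. The optimization behind these figures is qualitative, so vary dNTPs and time on identically treated coverslips, looking for a plateau in background-subtracted counts with a low no-enzyme control. Even then, report breaks detected, since absolute efficiency is unknown.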